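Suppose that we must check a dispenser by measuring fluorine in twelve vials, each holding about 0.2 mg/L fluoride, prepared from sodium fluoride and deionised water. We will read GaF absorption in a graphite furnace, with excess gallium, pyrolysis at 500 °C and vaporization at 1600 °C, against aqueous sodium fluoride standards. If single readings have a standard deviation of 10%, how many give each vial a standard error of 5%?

Averaging removes scatter but leaves bias, so first consider the furnace, which runs hotter than GaF formation requires. Surplus drive can awaken side reactions, provided that something is there to react. In mineral extracts, 1600 °C lets calcium depress the signal, probably as CaF, and strengthens phosphate's overlapping spectrum, which is why they are run near 1300 °C.

These vials contain neither substance. They have the same makeup as the standards, so any sensitivity lost to heat cancels in calibration.

Keep the programme and calculate as usual. The standard error is 10% divided by the square root of the number of readings, so take four per vial, or 48 altogether, plus standards and blanks.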